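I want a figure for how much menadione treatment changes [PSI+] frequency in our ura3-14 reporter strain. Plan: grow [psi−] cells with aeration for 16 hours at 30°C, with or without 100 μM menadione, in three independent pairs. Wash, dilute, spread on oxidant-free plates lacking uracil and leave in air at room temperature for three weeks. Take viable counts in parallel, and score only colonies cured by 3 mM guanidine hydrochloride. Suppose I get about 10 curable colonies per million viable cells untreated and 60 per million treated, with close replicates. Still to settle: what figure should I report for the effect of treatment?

Three weeks on plates leaves time for some prions to arise after plating. Could that inflate the treatment effect? Both groups spend the same time on the same oxidant-free plates, and the menadione has been washed out, so that background is already included in the untreated 10 per million. A shared addition cancels in the difference and, if anything, pulls the ratio towards one. Any extra conversion that finishes on the plate because of earlier menadione damage is still an effect of treatment.

Guanidine curing excludes stable suppressor mutations, and the viable counts account for killing. The ratio is therefore 60/10 = 6, and the difference is 60 − 10 = 50 per million. I will take the uncertainty from the three paired ratios.

**Figure to report: 100 μM menadione for 16 hours raised [PSI+] frequency about sixfold, from 1 × 10⁻⁵ to 6 × 10⁻⁵ per viable cell, an excess of about 50 curable colonies per million.**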